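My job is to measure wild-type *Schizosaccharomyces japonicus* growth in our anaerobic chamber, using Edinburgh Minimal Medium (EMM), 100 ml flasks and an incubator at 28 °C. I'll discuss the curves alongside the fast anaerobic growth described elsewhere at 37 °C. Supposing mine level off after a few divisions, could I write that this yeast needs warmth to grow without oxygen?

I'd be comparing two laboratories and picking the one difference I happen to know about. Setups differ in many unrecorded ways, so the visible difference easily gets undeserved credit.

Temperature is that difference here. The yeast needs no added sterols, and can grow at about its aerobic rate in EMM at 37 °C, but anaerobic EMM results conflict between laboratories and the cause is untested. I could turn a local problem with one medium into a claim about the species.

So I'll pilot EMM at 28 °C beside yeast extract with supplements (YES), each with and without oxygen. Chamber flasks will start from anaerobic precultures in the matching medium. If only anaerobic EMM fails, I'll report a medium-specific failure under our conditions and move to YES. Before attributing anything to warmth, I'd have to compare both temperatures in our own chamber.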